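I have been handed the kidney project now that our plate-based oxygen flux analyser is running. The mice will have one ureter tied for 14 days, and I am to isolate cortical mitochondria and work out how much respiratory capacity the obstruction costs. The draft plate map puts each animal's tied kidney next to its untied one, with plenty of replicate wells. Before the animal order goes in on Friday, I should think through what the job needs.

I should order mice for sham surgery too, and run their day-14 mitochondria on every plate at equal protein. The untied kidney filters more and shares blood with the injured one, and its mitochondria can be substantially impaired by then. If neighbouring wells agree, I could be looking at two affected kidneys, and more wells would never reveal it. I will estimate the cost as tied minus sham, and check untied minus sham separately, each with a confidence interval. My draft map can only tell me how the sides differ.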